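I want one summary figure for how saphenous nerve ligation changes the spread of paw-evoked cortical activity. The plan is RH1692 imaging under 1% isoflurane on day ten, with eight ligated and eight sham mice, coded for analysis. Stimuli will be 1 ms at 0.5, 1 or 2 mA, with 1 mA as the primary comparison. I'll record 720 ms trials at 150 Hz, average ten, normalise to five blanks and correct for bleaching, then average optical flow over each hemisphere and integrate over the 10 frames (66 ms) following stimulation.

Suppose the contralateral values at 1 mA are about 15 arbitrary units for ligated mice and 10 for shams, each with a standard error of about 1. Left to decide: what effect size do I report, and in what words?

Optical flow estimates how the dye signal moves between frames, so its integral summarises spread within the chosen window. Could 66 ms be too short? Paw input reaches cortex in roughly 20 ms, leaving several frames for the initial outward spread. Later activity could behave differently, but the window is fixed in advance and identical for both groups, so the early comparison stands.

The difference is 5 units, with a standard error of about 1.4. I'll write: "Under isoflurane, contralateral optical flow over the first 66 ms after 1 mA stimulation was about 50% greater in ligated mice than in shams (15 versus 10 arbitrary units; 95% confidence interval for the difference roughly 2–8; eight mice per group)."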